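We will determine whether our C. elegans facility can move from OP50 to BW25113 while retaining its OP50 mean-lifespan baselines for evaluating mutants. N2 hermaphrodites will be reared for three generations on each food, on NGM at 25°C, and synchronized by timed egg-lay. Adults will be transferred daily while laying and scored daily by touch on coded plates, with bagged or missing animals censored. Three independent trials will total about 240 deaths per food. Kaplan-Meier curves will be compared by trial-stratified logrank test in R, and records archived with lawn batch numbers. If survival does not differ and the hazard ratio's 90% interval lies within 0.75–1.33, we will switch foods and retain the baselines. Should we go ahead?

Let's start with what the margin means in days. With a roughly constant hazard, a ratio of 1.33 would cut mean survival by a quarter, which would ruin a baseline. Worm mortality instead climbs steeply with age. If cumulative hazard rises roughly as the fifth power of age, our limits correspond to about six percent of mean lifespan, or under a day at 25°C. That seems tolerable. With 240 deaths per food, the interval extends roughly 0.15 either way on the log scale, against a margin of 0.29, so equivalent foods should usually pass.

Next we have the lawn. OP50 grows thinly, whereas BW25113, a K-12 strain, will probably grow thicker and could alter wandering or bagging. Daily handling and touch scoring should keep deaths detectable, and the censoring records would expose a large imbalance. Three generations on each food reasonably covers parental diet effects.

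Could the foods pass and still have different means? Our six percent figure holds only if diet multiplies mortality by the same factor throughout life, and nothing here ensures that. At 25°C, one live bacterial strain might kill more young adults yet leave survivors that last just as long or longer. Those early deaths pull down the mean, but the logrank test and a single hazard ratio pool them with later ages, where the difference vanishes or reverses. We could then keep a baseline that is wrong by more than a day and credit the food's effect to a mutant. More worms or tighter hazard-ratio limits would not remove that cancellation.

I would go ahead only with a revised decision rule. We should judge equivalence directly on the difference in Kaplan-Meier means, requiring its 90% interval to lie within about six percent of the OP50 mean. We should also prespecify a generalized Wilcoxon test, stratified by trial, to give early deaths more weight. If equivalence fails or that test finds a difference, BW25113 needs its own baselines.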